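How can a protein be plentiful and still seem idle? Cells engineered to make the cystine transporter SLC7A11 tend to import less than its abundance suggests. It needs a partner protein to reach the cell surface, and other transporters probably have much of that partner tied up.

Or take RIG-I, a sensor of viral RNA. A mutant that cannot readily release host RNA comes out of cells heavily loaded, yet its cargo barely stimulates an immune response. Host RNA has probably taken the available places. Both proteins seem to fall short because something scarce has another claimant, which brings me to your plan.

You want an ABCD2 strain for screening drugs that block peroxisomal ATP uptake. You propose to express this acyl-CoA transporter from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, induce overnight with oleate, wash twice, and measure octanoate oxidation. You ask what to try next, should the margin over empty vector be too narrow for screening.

Your transporter has two possible cargoes, and you will be counting only one. When cargoes share a carrier, a generous supply of either can hide the other. Your cells will convert oleate to oleoyl-CoA, a good ABCD2 substrate, which apparently excludes ATP much as host RNA is thought to exclude viral RNA. Expect little gain despite the washes, and you might discard a useful strain. With SLC7A11 one can accept the rivals and express more protein, but your rival comes from the medium, so you can stop supplying it.

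Change the carbon source before rebuilding anything. Preculture for at least 24 hours in selective 0.5% glucose, then grow overnight at 28°C on 2% ethanol, with no fatty acids and no Tween 80, which is an oleate ester. Enough β-oxidation capacity remains without the inducer. Assay washed cells for an hour with 10 µM labelled octanoate, and judge your screening margin against ethanol-grown empty vector.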